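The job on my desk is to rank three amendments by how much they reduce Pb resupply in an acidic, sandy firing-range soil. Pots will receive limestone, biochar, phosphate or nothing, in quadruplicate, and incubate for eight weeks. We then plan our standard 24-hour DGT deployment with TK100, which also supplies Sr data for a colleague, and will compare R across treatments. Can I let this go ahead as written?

The ranking assumes that the sampler does nothing but withdraw metal. Yet this binder works by trading ions, and a device that changes the chemistry around it can create part of the supply that it records. If treatments differ in how well they resist that change, the error won't cancel between them.

TK100 releases protons as it binds cations, which probably strips sorbed Pb from nearby particles. Its DGT concentrations and R values can be three to ten times those from Chelex, with the largest excess in weakly buffered soil. My untreated sand fits that description, so its R may be the most inflated. I could then credit an amendment with locking up Pb when it had partly just neutralized the sampler's acid. Four agreeing pots wouldn't reveal that.

I will add Chelex samplers to every treatment, controls included, with identical moisture, temperature and duration. The ranking will rest on R from Chelex, calculated against each pot's own soil solution. The limed pots get no exemption, since even calcareous soil can show a threefold excess. Nor will I divide TK100 values by a common factor, because the excess depends on the soil. TK100 stays in the plan for my colleague's Sr, which Chelex badly underestimates.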